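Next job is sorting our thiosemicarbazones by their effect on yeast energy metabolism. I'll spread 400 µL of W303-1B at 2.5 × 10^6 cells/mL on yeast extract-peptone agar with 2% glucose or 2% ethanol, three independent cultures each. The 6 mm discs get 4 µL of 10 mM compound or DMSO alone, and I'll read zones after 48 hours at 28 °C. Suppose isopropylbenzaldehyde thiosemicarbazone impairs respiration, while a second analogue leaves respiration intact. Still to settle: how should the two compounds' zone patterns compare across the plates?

I start from what each plate demands of the cells. On 2% glucose, W303-1B can grow by fermentation with little need for its respiratory chain, whereas growth on ethanol requires respiration. About a million cells per plate should give a readable lawn on both by 48 hours, although the ethanol lawn will be thinner.

Could an ethanol zone reflect something peculiar to ethanol? Thiosemicarbazones bind metals, and alcohol dehydrogenase needs zinc, so I can imagine the second analogue blocking ethanol use while sparing respiration. However, it would have to deplete zinc or inhibit the enzyme strongly, from a 40 nmol dose diffusing into rich medium, while sparing the related dehydrogenase used in fermentation. That seems unlikely. Ethanol at 2% is also well tolerated and too dilute to change compound solubility much.

I also wonder whether slower growth on ethanol could widen any zone by allowing more time for diffusion. That could shift an edge modestly, but it would hardly turn an inactive disc into a large clear halo.

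So I expect isopropylbenzaldehyde thiosemicarbazone to give a clear zone on ethanol and little or none on glucose. The analogue that spares respiration should give no zone on either plate if it is nontoxic, or broadly similar zones on both if it inhibits something else. DMSO should give none. I would sort the compounds by each one's ethanol versus glucose contrast, since absolute diameters also depend on solubility and diffusion.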